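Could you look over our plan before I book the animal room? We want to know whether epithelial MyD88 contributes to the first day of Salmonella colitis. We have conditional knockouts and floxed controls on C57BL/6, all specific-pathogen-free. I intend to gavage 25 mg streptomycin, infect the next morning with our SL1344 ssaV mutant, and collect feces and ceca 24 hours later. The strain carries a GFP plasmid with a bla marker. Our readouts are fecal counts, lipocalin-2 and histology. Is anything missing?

I would change the pretreatment to ampicillin. Your ssaV mutant lacks SPI-2 function, and after streptomycin such strains can fill the gut while causing almost no inflammation at 24 hours, even with SPI-1 intact. If your controls are barely inflamed, you cannot detect a reduction in the knockouts.

Both drugs thin the microbiota to a similar degree, but they leave different communities. After ampicillin, day-one lipocalin-2 can be roughly a hundred times higher. The trigger is unknown.

Here is how I would proceed.

1. Confirm that your existing stock grows on ampicillin. The bla marker should ensure this, but residual drug could suppress an inoculum that has lost the plasmid.
2. Set aside a few control mice for a pilot ending at 24 hours. Use the actual GFP strain, because plasmids can affect virulence.
3. Give each mouse one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water.
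4. Collect feces just before infection. Lipocalin-2 should be low or undetectable.
5. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.
6. One day later, look for about 10^9 CFU/g feces and lipocalin-2 well above 200 ng/g. Confirm the inflammation by cecal histology.
7. Run the main experiment with knockout and floxed littermates, all pretreated identically. Separately bred lines can carry microbiota differences that pass for genotype effects, particularly after streptomycin.

Do keep the pilot. The evidence for this choice comes from small groups at one institution, so the gain in your colony may differ. If counts are high and inflammation is low, examine the pretreatment before concluding anything about MyD88. Also keep any older streptomycin data separate, since results from the two regimens are not directly comparable.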